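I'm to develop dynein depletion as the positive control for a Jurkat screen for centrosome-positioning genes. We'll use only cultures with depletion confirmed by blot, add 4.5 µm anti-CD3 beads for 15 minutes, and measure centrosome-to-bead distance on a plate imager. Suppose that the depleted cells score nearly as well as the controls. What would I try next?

A failed knockdown would be the usual suspect, but the blot requirement covers that. I should ask instead whether a shrinking gap tells me which of two objects moved. When a cell can ingest its target, the target can come to the organelle, and breaking the organelle's transport may barely change their separation.

Here a centrosome stranded by loss of dynein could still have an internalized bead beside it. I'd underestimate the defect, perhaps discard a good control, and then miss real hits. I can't know that this would explain a weak result, but z-stacks with a cortical actin stain would show whether beads were inside.

Efficient bead engulfment is a known ability of Jurkat cells, so my next move would be a flat stimulatory surface, and I'd do better to start there. I'll coat glass wells with anti-mouse IgG (25 µg/ml, one hour, 37°C), bind mouse anti-CD3 to the cells (1 µg/ml, 20 minutes, on ice), and plate them for 15 minutes at 37°C. For at least 70 fixed cells per condition, I'll ask whether the centrosome is centered and at the glass. Since depletion might alter spreading, I'll also record its height divided by cell height.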